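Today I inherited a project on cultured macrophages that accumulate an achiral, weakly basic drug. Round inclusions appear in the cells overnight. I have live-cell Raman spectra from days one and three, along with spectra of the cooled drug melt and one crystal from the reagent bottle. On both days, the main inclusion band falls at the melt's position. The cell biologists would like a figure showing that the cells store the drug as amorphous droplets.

The only crystal reference came from a bottle, whereas these inclusions grew inside cells, probably in acidic compartments. A different polymorph or a crystalline salt could form there, and its main band might coincide with the melt's. Roundness cannot reassure me either, since crystals can fill a droplet without reshaping it.

My priority is therefore to look for order directly. An achiral drug may pack centrosymmetrically, so a blank second harmonic image would prove little. I will use polarized microscopy on living cells in glass-bottomed dishes, trying several orientations and including untreated cells. I will follow inclusions and extracellular deposits separately, from their first appearance through day three, in repeated cultures.

Next I will compare entire spectra, allowing for cellular lipid in the C–H region. I need a salt reference, and I should average about five differently oriented crystals, since orientation alters intensities but leaves positions alone. Birefringence or unexplained peaks would justify diffraction, though isolating and drying the inclusions could change them.

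Until both the spectra and the order test support disorder, my caption will say that the band differs from the reagent crystal's and that the physical form is unresolved.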